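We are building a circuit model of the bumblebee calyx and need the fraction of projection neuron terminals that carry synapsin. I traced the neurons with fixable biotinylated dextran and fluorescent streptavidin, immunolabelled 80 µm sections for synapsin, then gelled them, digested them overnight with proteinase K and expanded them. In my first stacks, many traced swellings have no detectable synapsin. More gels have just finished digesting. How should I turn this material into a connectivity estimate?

A swelling scores as positive only when enough antibody-borne dye survives gelation and digestion to be seen after dilution by the expansion factor cubed. Real presynaptic sites can therefore look empty, which would leave your model underconnected.

Relabel the new gels before you count anything. Protease treatment need not abolish antibody binding, and another round can strengthen the signal substantially.

Rinse them thoroughly in PBS, then return them to anti-synapsin under your original conditions, for example 1:50 for two days at 4 °C. Wash, and follow with two days in secondary at 1:250, again at 4 °C. Wash once more and swell them with six water changes of 15 minutes. Expect a delay of four days or more.

How much you will recover is uncertain, as the support is qualitative. Keep one gel from the same brain without relabelling, and prepare one that never sees primary to set your background threshold. Compare them with the same acquisition settings, and score only depths where labelling is even. Then divide synapsin-positive swellings by all traced swellings in the relabelled gels, remembering that weak sites may still be missed.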